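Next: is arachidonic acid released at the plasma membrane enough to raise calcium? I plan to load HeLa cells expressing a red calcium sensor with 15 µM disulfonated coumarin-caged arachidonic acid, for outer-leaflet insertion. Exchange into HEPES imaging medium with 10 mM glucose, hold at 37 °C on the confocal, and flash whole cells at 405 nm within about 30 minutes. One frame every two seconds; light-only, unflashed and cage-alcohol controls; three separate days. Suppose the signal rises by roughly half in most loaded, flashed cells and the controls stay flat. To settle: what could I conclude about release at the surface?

I could conclude that releasing arachidonic acid at the plasma membrane is enough to raise calcium in HeLa cells under these conditions.

The two sulfonates keep the caged lipid from flipping across the bilayer, so they set where release begins. Flat controls exclude the light, the intact compound and the cage alcohol as causes, and three days show that the response repeats.

Could endocytosis move enough probe inside to matter, given that I flash whole cells? At very roughly 1% of the surface per minute, with much of that recycling, some will reach vesicles by half an hour, but most should remain at the surface, especially in cells flashed earlier. To overturn the conclusion, that small vesicular pool would have to drive the response in most cells while the much larger surface pool did nothing. That is unlikely within this window.

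I'll report that surface uncaging raises the sensor signal by about 50% in most cells. This locates the release, while the freed fatty acid can then cross the membrane to reach its target.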